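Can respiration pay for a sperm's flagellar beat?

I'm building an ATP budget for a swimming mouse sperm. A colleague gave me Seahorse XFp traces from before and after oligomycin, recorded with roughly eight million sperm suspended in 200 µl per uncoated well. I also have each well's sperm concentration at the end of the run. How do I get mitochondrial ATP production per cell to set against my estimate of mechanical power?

Most people would divide by eight million, but that shrinks the ATP supply about 100-fold and could make respiration look irrelevant. Only sperm inside the instrument's temporary 2 µl chamber generate the reading.

Multiply your final concentration, in sperm per µl, by 2 µl, which should give around 80,000 cells. Divide the oligomycin-sensitive OCR by that number, then multiply by twice your assumed P/O ratio to get ATP per sperm.

The dense loading is appropriate because mixing reoxygenates the chamber between readings. Verify that in the raw traces, and remember that any settling would exaggerate your estimate.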